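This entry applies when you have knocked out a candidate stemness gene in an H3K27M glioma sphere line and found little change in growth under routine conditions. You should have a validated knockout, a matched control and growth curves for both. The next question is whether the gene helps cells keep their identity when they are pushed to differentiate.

1. Use serum-naive stocks, because acquired resistance lingers for around ten weeks.
2. Plate one million dissociated cells per uncoated T25 in DMEM/F-12 containing 10% FBS and no B27 or growth factors. Resistant cells are scarce, so numbers matter. Keep stem-medium flasks to reveal general unfitness.
3. **Continue for at least four to five weeks, even when cultures look lost.** Both genotypes flatten and suffer losses early, and stopping then misses any sphere regrowth that distinguishes controls.
4. Replace half the medium twice weekly without passaging. This schedule is not optimized, but always return floating cells, which include your readout.
5. Count floating spheres on a day chosen from a control pilot, since timing varies. Average ten random fields and multiply by flask area divided by field area. Perform three independent experiments.
6. **Collect spheres and adherent cells separately** at week ten for target protein, OLIG1 and FN1. Adherent controls can lose the target, so pooling conceals differences.
7. Treat months without control regrowth as uninformative. Experience covers few lines, and some never regrow.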